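Dear student,

A tube of polymer-coated beads can stay milky through an entire series of polyethylene glycol doses meant to clump them. This happens when doses for short chains are scaled from long ones by a hard-sphere formula. Short chains need far more, possibly because they slip into the coating.

Clinical laboratories have a similar difficulty. They judge antibiotic susceptibility in staphylococci by one cutoff for the clear zone around a drug disc. Resistant Staphylococcus pettenkoferi can pass, probably because that species starts with unusually wide zones. Both rules assume that a newcomer has the characteristics of the cases that set them.

Now to your plan.

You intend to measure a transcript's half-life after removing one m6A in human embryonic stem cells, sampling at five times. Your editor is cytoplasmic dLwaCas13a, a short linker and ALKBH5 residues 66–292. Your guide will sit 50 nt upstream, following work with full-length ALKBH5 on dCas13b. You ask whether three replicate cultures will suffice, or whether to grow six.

Your 50 nt is the borrowed dose or cutoff, and your editor is the newcomer. The full-length fusion reportedly reaches kilobases, so its rules promise too much for yours, whose isolated domain may grip RNA less well. Six cultures would most likely give you a precise comparison between equally methylated samples, and you would conclude that the mark doesn't affect decay.

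Settle the guide first. With this construct the spacer should cover the methylated adenosine, despite ALKBH5's taste for single strands. A gap of only 3 nt can abolish editing, though that edge is mapped at just one site. Try two or three unique 28-nt overlapping windows, starting with −14 to +13. Induce for 24 hours and pick the best by the site-specific SELECT assay. Then pilot the decay experiment, including the same guide with the inactive H204A fusion, and choose your replicate number from that effect and its scatter.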